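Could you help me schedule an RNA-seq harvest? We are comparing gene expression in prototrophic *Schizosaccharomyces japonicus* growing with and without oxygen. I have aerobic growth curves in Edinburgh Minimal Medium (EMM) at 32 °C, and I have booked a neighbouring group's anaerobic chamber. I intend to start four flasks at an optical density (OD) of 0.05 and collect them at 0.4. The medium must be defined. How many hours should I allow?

Your aerobic curves cannot supply that time. First establish that EMM sustains growth in this chamber at 32 °C, or you could end up sequencing stalled cells and attributing their expression to anaerobic growth.

The yeast substitutes hopanoids for sterols, so it needs no added sterols, and in anaerobic EMM at 37 °C it can grow about as fast as in air. Yet failure in EMM has also been reported, without supporting data. Nobody has established whether temperature or something else explains the difference between laboratories.

**Pilot the medium.** Raise aerobic overnights at 30 °C in EMM and yeast extract with supplements (YES). Use each to seed a chamber preculture in matching, oxygen-purged medium. At the end of exponential phase, inoculate fresh flasks and follow those at 32 °C. Skipping the preculture leaves cells dividing on lipids made in air.

Run aerobic flasks of both media alongside them. Include anaerobic *S. pombe*, whose continued growth would suggest that oxygen is getting in.

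**Decide from the result.** If your strain grows in anaerobic YES and aerobic EMM but not anaerobic EMM, switch. YES is a tested option but is rich, so use yeast nitrogen base without amino acids, containing:

- 111 mM glucose
- 14.7 mM potassium hydrogen phthalate
- 15.5 mM disodium hydrogen phosphate
- 93.75 mg/l adenine
- 75 mg/l each of uracil, histidine and leucine

Retain the supplements for your prototroph, since the recipe was tested with them. Use the same medium for both RNA-seq conditions.

**Set the harvest.** Measure lag and plateau in the final medium, and obtain μ as the exponential slope of ln(OD) against time. Allow lag + ln(0.4/0.05)/μ, which is the lag plus three doublings, provided 0.4 falls within exponential phase. Preculture the real samples identically, and count cells if inputs must match, because anoxia alters cell size.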